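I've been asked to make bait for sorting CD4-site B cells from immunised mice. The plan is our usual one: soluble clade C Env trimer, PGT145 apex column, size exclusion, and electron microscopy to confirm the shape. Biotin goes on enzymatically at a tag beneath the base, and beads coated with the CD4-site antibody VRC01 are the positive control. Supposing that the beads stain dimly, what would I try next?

Most people would fear that biotin had blocked the epitope, but mine goes only on the tag, well out of the way.

Further upstream, though, I discard part of the sample and then judge quality on the survivors. Such a check can't tell me what the discarding did. Brain imagers meet this when they delete corrupted frames: head motion in the remaining frames looks acceptable, yet their connectivity estimates can still depend on how much was deleted.

My deleted frames are the trimers that PGT145 fails to hold, and my reassuring statistic is the micrograph. If the best VRC01 binders run through, I'll have handsome bait that misses cells, and I might decide that the mice hardly responded.

The distance between apex and CD4 site is no protection. A column picks whole molecules, and can alter binding at epitopes it never touches, probably through the glycans that those molecules carry. For one clade C trimer, PGT145 material binds less CD4-site and V3-glycan antibody than PGT151 or 2G12 material, although all look native. I can't assume that direction for mine.

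So I'd run portions of a single harvest over all three columns, keep size exclusion the same, and measure VRC01 binding by surface plasmon resonance with equal trimer captured. I'd titrate its Fab to get the number bound per trimer, then remake the bait from the best preparation.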